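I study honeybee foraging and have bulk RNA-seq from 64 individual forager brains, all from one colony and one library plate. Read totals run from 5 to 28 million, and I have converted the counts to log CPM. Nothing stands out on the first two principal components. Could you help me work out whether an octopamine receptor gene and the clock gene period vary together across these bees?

Start by checking what normalization left behind. Counts for many genes do not track sequencing totals proportionally, so CPM can fake or hide co-expression, even on a single plate with clean components.

Take the log of each brain's filtered raw total, and compute its Spearman correlation with every normalized gene. Chance alone leaves about 95% within ±2/√64, which is ±0.25. If many more escape that band, or your two genes show clear trends, regress each gene separately on the log total and correlate the residuals. Be aware that biology linked to those totals disappears too.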